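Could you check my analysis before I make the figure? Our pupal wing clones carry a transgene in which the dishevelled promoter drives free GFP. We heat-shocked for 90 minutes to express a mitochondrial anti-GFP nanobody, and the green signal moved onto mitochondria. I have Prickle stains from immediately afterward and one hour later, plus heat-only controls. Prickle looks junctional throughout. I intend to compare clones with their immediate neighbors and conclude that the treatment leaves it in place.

A nanobody trap pulls on its target and on whatever is attached to that target. When GFP is fused to a scaffold, this can briefly dislodge partners despite untagged protein, even in cells outside the clone. Your transgene makes free GFP, so nothing is being pulled out of Dishevelled complexes, and the neighbors are a sound reference.

Proceed as intended. Calculate junctional divided by cytoplasmic Prickle intensity inside and beside the clones, average per wing, and compare the paired values. If they agree and match the heat-only wings, report no detectable displacement.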